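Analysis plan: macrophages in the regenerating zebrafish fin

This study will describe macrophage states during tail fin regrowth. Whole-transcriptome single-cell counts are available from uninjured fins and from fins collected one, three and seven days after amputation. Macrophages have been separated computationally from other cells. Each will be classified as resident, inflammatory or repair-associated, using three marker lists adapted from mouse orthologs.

Classification will use Adjusted Neighborhood Scoring. Taking the maximum of conventional binned scores is unsuitable because the uppermost bin covers too wide a range to supply fair controls. Lists containing strongly expressed genes receive unequal offsets, and similar macrophages can collapse into one class even when the lists are disjoint.

Macrophages from every time point will be analyzed together, with genes sorted by mean log-normalized expression. Markers ranking in the highest 50 will be excluded, and any list left short will be extended. For each signature, a 100-gene moving average will be calculated along the sorted non-signature genes. The window nearest each marker's mean will supply its controls. Cells will be assigned by the maximum of:

score = Σ(marker expression − mean control expression) / number of markers.

Quality control will require near-zero average scores, and any signature leading in all independently defined groups will be investigated. Borrowed lists may perform poorly, so the same groups will be used to assess the mouse markers. Because scores depend on the cells included, an assignment will not be treated as proof that a state exists.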